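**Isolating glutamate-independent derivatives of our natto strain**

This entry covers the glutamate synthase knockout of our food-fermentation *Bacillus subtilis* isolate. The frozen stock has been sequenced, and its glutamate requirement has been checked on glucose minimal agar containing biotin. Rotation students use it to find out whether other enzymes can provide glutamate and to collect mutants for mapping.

1. Make the glutamate-free agar with 134 mM ammonium sulphate and 74 mM urea, because replacement routes start out inefficient and ordinary plates can miss them.
2. Include standard agar and each addition alone, since this isolate's optimum may differ.
3. Incubate about 10⁷ washed cells per plate at 37°C for eight days or more, as some suppressors emerge late.
4. If plates remain blank, increase ammonium as far as the wild type allows before scaling up, because additional cells cannot overcome a substrate shortage.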